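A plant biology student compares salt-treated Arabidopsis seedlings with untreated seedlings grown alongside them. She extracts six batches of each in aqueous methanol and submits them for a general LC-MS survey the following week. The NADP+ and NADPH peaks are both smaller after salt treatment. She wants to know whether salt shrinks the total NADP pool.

**How do these peaks arise?** They reflect whatever survives extraction and storage and then ionizes. Both cofactors can degrade or interconvert along the way.

**Why don't matched controls settle the direction?** Salt may change extract chemistry, biasing every treated replicate alike. A real increase could appear as a decrease.

**What should she do before reporting?** She should check precursors and pentose phosphate intermediates for contradictions, then extract fresh seedlings in cold acidic solvent, neutralize promptly and quantify both forms by same-day targeted LC-MS. Once spikes show comparable recovery between groups, she can compare totals.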